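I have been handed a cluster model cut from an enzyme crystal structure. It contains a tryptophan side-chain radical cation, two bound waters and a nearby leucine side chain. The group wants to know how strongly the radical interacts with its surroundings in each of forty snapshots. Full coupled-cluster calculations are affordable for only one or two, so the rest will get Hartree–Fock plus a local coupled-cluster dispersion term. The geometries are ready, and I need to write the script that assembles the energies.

The usual script would read everything from the quasi-restricted orbital (QRO) determinant, but that imposes a requirement of the dispersion step on a term that does not share it. In this scheme, HFLD, dispersion barely changes with the reference. The Hartree–Fock term does change, and unrestricted Hartree–Fock (UHF) tends to be more accurate for aromatic radical cations next to water.

For each snapshot I will therefore compute ΔE_int = E_UHF(cluster) − ΣE_UHF(fragments) + E_disp(QRO), with every fragment in the full cluster basis. I must make sure that the script reads the UHF energy from before the orbitals are transformed. UHF's poor record in MP2 does not carry over to this calculation.

The script will also log ⟨S²⟩ for the cluster and the radical. If either exceeds 0.75 by more than roughly 0.2, which is only a warning level, I will add QRO and restricted open-shell totals for comparison. Evidence from small complexes may not transfer fully to a protein pocket, so I will spend one DLPNO-CCSD(T) calculation on checking a typical snapshot.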